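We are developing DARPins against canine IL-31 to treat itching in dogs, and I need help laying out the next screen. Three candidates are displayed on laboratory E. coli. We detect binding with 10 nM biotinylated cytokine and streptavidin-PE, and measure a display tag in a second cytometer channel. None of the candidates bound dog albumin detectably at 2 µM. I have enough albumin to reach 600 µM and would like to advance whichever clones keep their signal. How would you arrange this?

Above all, carry an unrelated IL-31 binder with no albumin affinity through the whole albumin series, ideally one built on another scaffold. Albumin near blood levels can increase the signal from target binders while non-binders remain dark. A clone that merely keeps its signal could thus be partly inhibited, and no negative control would tell you. Support for this effect is narrow and comes from staphylococcal display, so use the reference to find its size in E. coli.

1. Keep IL-31 at 10 nM and use 0, 2, 20, 150, 300, 450 and 600 µM dog albumin. Confirm that your tag does not bind albumin.

2. At each point, run the candidates, the reference, the parental scaffold and a DARPin against an irrelevant target.

3. Inspect the controls before ranking anything. Increasing negatives suggest nonspecific staining. With flat negatives, an increase common to candidate and reference indicates an assay effect. A candidate that declines while the reference holds or increases suggests competition.

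4. Calculate S = (PE signal − background)/display level, R = S(with albumin)/S(without albumin), and Q = R(candidate)/R(reference). Favor clones whose Q stays near one. This is an approximate, unvalidated adjustment that assumes both proteins gain by the same factor, so aim for similar target occupancy and check against a second reference.

5. Compare any loss with occupancy = T/[T + Kt(1 + A/Ka)], the model for mutually exclusive binding. T and A are free cytokine and albumin, and Kt and Ka are their dissociation constants. Your 2 µM test could have missed a weak interaction that matters at 600 µM.

6. Describe clones that track the reference as retaining IL-31 binding. Before claiming altered affinity, titrate the cytokine with and without albumin and fit separate plateaus, or measure kinetics independently.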